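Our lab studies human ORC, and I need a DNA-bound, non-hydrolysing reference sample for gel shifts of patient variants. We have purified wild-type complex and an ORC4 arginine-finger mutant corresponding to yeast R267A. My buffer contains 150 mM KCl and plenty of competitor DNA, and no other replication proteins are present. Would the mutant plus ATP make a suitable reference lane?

Best answer: Choose wild-type complex plus ATPγS. Removing the arginine finger can weaken DNA binding as well as stop catalysis. The yeast mutant seems normal by mild footprinting yet gains nothing from ATP in stringent shifts, and the human evidence points the same way. Such a reference could make defective variants look healthy.

Don't assume the yeast effect size carries over. Compare both of your proteins with ATP, ATPγS and no nucleotide at subsaturating concentrations. Adopt the ATPγS reference once its bound fraction, shifted/(shifted + free), roughly matches wild type with ATP.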